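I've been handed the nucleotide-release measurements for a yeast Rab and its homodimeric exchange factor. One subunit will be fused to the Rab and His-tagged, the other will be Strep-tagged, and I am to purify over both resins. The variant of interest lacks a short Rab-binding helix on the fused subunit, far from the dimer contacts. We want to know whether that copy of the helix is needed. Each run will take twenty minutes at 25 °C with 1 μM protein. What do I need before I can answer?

Above all, I need to know what is in the well at minute twenty. The resins only tell me what was paired during purification. The equivalent deletion in tethered MglA–MglB partly splits the complex and frees full-length dimers, while GDP release looks almost untouched. Our Rab pair is different, but the design is close enough to make me wary.

Perhaps those freed dimers cover for the deletion, or perhaps the neighboring full-length subunit does. I needn't settle that, since a rate from a mixture wouldn't describe my intended complex in either case.

So I'll make the wild type, both single deletions and the double, and keep each at 1 μM in assay buffer for twenty minutes at 25 °C. Then I'll gel-filter, concentrate the peak fractions and check subunit ratios on a gel. A peak in the usual place won't be enough. I'll also measure nucleotide association and GMPPNP exchange against the fused wild type, with unfused controls.

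I'll call this helix unnecessary only if the variant stays both assembled and active.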